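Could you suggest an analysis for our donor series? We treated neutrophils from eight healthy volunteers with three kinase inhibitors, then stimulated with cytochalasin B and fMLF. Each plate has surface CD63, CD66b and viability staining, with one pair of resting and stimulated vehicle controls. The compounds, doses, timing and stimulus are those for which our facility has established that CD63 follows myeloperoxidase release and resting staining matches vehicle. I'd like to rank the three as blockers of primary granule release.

Your facility's validation covers these exact treatments and this stimulus, and that decides the plan. You can use CD63 with the controls you have.

With an unfamiliar panel, I would ask for released myeloperoxidase and unstimulated wells for every drug. Other vesicles also carry CD63, so inhibiting certain pathways can leave around half the staining after cargo release has ceased. Interfering with kinases can also depress resting staining, making a drug look stronger against a common baseline. Both possibilities have already been excluded under your conditions, so I would proceed as follows.

1. Gate on single, live, CD66b-positive cells, using the same gates for all wells from a volunteer. Set aside any condition with clear toxicity.
2. Export CD63 intensity and percent positive. Use whichever measure the facility validated for the ranking, and keep the other as supporting information.
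3. Average technical replicates, and confirm that each volunteer's stimulated vehicle wells sit clearly above the resting ones. A very small response makes the next calculation unstable.
4. Within each plate, calculate percent inhibition as 100 × (stimulated vehicle − stimulated drug) / (stimulated vehicle − resting vehicle). The resting vehicle value can stand in for all three drugs because they leave it unchanged.
5. Average each drug's inhibition over the eight volunteers, and plot the individual values with the mean and its confidence interval.
6. Compare the drugs using differences within volunteers. Rank them by their means, and report a tie wherever the data cannot separate two of them.

Cite the validation in your methods so that readers can see why the surface marker supports a statement about release. It would need revisiting if you added a compound or changed the stimulus, but the present series requires no further bench work.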